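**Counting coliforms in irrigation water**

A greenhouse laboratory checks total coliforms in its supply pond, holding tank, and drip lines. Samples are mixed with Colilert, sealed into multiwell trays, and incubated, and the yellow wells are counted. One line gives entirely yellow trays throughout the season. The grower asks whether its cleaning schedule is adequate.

Yellow wells are presumptive evidence. Noncoliforms such as *Aeromonas*, when abundant, can produce the same color, and a colonized line may repeatedly saturate trays although the pond's positives are true. Before discarding any tray, subculture randomly chosen yellow wells, large and small, and identify the growth. If all contain coliforms, report the estimate and the number examined. If some do not, examine the rest and recalculate from confirmed wells, or declare the tray unquantifiable. Assess cleaning only from confirmed counts, and never let one location vouch for another.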